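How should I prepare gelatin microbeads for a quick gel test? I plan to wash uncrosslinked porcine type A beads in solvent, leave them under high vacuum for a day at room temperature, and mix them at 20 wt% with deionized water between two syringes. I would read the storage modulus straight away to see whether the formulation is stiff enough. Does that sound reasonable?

Change the drying step. Even unheated, high vacuum makes these beads wet several times more slowly. Slow hydration delays gelation, so a good formulation can look weak in an immediate reading.

Beads that have already been under vacuum can still gel. Rest them in their mixing water for 60 minutes at room temperature, and they will mix to a stiffness comparable to that of soaked air-dried beads.

Since you want to mix immediately, spread yours thinly, air-dry them for 24 hours at 25 °C and about 25% relative humidity, and seal them without any vacuum.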